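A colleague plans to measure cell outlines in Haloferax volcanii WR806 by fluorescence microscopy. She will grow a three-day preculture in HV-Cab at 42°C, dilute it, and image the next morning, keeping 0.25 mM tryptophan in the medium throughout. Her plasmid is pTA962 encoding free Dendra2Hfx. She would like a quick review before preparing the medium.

This growth routine causes trouble when Dendra2Hfx is fused to FtsZ1. Continuously induced pTA962 then gives bright foci that often outlast regrowth, and a clean baseline calls for uninduced pUE001 regrown without tryptophan for 12 to 18 hours. Her Dendra2Hfx is unfused, however, and in practical experience the free label forms no foci on either plasmid. She needs well-filled cells for tracing outlines, which her induction provides. She should keep pTA962 with continuous 0.25 mM tryptophan and image as planned.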